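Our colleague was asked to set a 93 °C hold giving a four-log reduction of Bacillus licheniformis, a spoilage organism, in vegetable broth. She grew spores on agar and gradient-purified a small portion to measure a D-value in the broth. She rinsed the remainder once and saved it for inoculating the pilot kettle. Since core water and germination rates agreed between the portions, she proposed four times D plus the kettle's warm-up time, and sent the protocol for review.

The hold needs to be based on the once-rinsed spores going into the kettle. Lightly washed Bacillus spores can withstand wet heat longer than purified ones, particularly after growth on agar, and matching core water and germination does not exclude this. Purely as arithmetic, a true D one-third longer than assumed would turn four logs into three.

The evidence comes from a few B. subtilis and B. cereus strains, mostly in water at 90–93 °C, and the cause is unproven. She should check her organism in broth as follows.

1. Define the challenge preparation, recording sporulation format, washes, sonication, gradient steps and preheating.

2. Inspect it microscopically for debris, clumps, vegetative cells and germinated spores. Pellet a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL for crude material, 0.1–0.2 after repeated washing and under 0.01 after a gradient. These figures describe cleanliness and cannot predict kill times.

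3. Divide at least two independent harvests into once-rinsed and purified portions, with equal counts, cold storage and preheating. Do not assume that breaking up clumps makes them equivalent.

4. Heat each in broth at 93 °C and count survivors over time. Plot log10(N/N0), the log of the surviving fraction, and read the time to −4. Use D = −1/slope and a time of 4D only if the plot is straight throughout.

5. Take the time for the slowest-dying relevant preparation, and add the kettle's heating lag and a margin for batch variation.

6. Verify at the kettle's coldest point with that same preparation, inoculating heavily enough to detect four logs of killing. Measure again whenever the cleanup changes.

The survival curve on the once-rinsed stock matters most, because no established multiplier can replace it.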